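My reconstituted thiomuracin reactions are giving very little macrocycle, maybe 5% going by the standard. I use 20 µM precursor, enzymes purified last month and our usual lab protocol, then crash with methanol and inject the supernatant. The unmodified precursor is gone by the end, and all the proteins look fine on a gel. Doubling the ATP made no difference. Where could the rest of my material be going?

Most of it is probably stalled as intermediates that still carry the leader, which can precipitate with the enzymes in methanol. Losing the precursor only shows that the first step works.

Run one reaction and split it. Desalt half without crashing and look for the full-length peptide by MALDI or LC-MS. Crash the other half, extract the pellet and tube with DMSO, and inject both extract and supernatant. That should separate these causes, likeliest first.

1. Dehydration is stalling. Look for the six-thiazole intermediate, 120 Da below the precursor, with fewer than four further water losses. Use fresh tRNA and active GluRS, check that glutamate is included, and use the Thermobispora bispora pair, since TbtB handles E. coli tRNA poorly. Adducts at +129 Da point to weak elimination by TbtC.

2. The macrocycle forms but is lost in workup. It is poorly soluble, and plenty of released leader with little product is the giveaway. Spike your standard into a mock reaction to measure recovery, then try low-binding tubes and butanol extraction.

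3. TbtD is underperforming. The fully dehydrated peptide, about 192 Da below the precursor, will accumulate. Add fresh TbtD, since a gel says little about activity.

4. Thiazole formation is incomplete. Species spaced by 20 Da call for fresh TbtF and TbtG, while 2 Da spacings suggest poor oxidation. Check that TbtE is yellow, supplement FMN and leave some headspace.

5. Reductant is consuming the dehydroalanines. Look for +154 Da with DTT or +250 Da with TCEP, and lower the concentration, including carryover from enzyme stocks.

If the result is ambiguous, add fresh components individually to portions of a stalled reaction and see which restores product. As a fallback, isolate the six-thiazole intermediate and run the remaining steps from there, with about 5% DMSO to help keep it dissolved.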